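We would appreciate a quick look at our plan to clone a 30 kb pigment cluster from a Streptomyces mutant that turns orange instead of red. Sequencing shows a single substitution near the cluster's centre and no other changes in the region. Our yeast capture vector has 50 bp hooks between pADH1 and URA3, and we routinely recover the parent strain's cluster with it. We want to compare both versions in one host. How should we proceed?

Use the vector you have. Redesign is worthwhile when short hooks fail to recover a target, or when a new target needs to work on the first attempt. In those cases, arms of about 1 kb placed around the whole URA3 cassette provide more homology while preserving counter-selection. Your hooks already capture this very locus, and a central substitution leaves their matching sequences untouched.

1. Confirm from the sequence that the substitution creates no site for the enzyme you use to release the cluster.
2. Prepare and digest the mutant's DNA exactly as you do the parent's, and open the vector between its hooks.
3. Transform spheroplasts using 0.1–0.2 µg vector and 2–4 µg digest, with parental DNA alongside as a control. Plate on your usual selective medium containing 1 mg/ml 5-FOA.
4. Identify complete clones by PCR across each end and the centre, compare their restriction patterns with the parental clone's, and sequence the substitution.

If only the control works, check the quality of the mutant DNA first.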